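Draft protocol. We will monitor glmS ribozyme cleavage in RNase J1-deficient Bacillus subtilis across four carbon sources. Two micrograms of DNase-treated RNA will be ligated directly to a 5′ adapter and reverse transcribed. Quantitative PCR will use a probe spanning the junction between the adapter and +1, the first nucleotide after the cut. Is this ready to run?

Comments. Not yet, because the assay recognises one exact form of the product, and such tests report altered forms as nothing. Scabies slides are similarly called negative when readers seeking whole mites pass over the pieces.

Your ligase needs a monophosphate, and your probe needs an unshortened end. The ribozyme leaves a hydroxyl, so that junction will scarcely form, and cleavage will look negligible. In this strain, an unidentified activity also removes two nucleotides, giving a monophosphate at +3. Those molecules ligate, but form a junction your probe was not designed for. Revise as follows.

1. Sequence pilot ligation products, expecting them to start at +3.
2. Treat a matched aliquot with polynucleotide kinase before ligation, which should recover +1 too.
3. Use kinase-treated RNA, an adapter primer, and a probe well inside the fragment, so that both ends count.
4. Avoid treating +3 alone as total product, since the fraction trimmed is unknown.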